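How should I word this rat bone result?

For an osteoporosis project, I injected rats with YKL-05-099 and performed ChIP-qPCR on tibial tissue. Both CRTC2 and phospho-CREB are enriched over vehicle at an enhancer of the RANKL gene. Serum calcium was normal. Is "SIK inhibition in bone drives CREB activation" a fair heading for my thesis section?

Best answer: It is premature. In mice, that compound can increase parathyroid hormone (PTH) despite normal calcium, and PTH itself triggers CREB phosphorylation. The increase is inconsistently reported, so test your rats. Sample PTH and other regulators of your gene across 0.5 to 24 hours, including one hour, three hours, and harvest. Add an inhibitor from another chemical family, such as SK-124, and a PTH control timed for bone. If the second inhibitor recruits CRTC2 without raising PTH or phospho-CREB, while yours raises both, the phosphorylation is probably secondary. Confirm with receptor blockade.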